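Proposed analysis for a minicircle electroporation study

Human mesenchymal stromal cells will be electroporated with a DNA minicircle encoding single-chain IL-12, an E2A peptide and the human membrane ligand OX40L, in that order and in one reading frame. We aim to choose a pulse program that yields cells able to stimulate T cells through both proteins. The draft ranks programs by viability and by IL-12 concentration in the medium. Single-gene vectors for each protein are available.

Rationale. The ranking will wait until surface OX40L has been measured. E2A belongs to the 2A peptides, which give two proteins from one reading frame, but secretion of the first does not show that the second reaches the membrane. In cultured B16-F10 mouse melanoma cells, mouse 4-1BBL placed after IL-12 and T2A loses almost all surface staining while IL-12 secretion stays strong. OX40L is also a type II membrane protein, with its C-terminus outside the cell. That resemblance does not establish the same loss with our ligand, linker or cells. If it does occur, the draft would optimize delivery of a construct that supplies only cytokine.

Preliminary comparison. Using one pulse program, we will deliver the linked minicircle, the two single-gene vectors together, and a negative-control vector. Cell number and total DNA will be equal. At 48 hours we will stain intact cells for OX40L, analyze live cells by flow cytometry, and measure supernatant IL-12 by ELISA. Each background-corrected value will be divided by its counterpart from the single-gene mixture.

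Decision rules.

1. If both products are within about twofold of the mixture, we will retain the order and test function in T-cell co-culture. Good staining and function will settle the design.
2. If both are low, we will examine electroporation efficiency before changing the construct.
3. If only OX40L is lost, the first thing to try will be moving it to the front. It will keep its anchor, with no stop codon or added signal peptide, followed by E2A and IL-12 with its signal peptide and the final stop. We will repeat both expression assays and test function, since reversal for 4-1BBL in B16-F10 restores the positive fraction but leaves co-culture activity below that of separate plasmids. If reversal fails, we will use the single-gene vectors.

Final analysis. With the accepted design, we will rank pulse programs on viability, secreted IL-12 and the percentage of OX40L-positive cells.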